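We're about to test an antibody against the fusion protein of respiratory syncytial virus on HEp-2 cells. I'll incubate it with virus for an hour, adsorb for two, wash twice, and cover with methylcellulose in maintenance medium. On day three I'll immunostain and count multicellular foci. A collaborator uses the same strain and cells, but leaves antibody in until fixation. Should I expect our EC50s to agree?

Look at how little of the assay your antibody is present for: two hours on the cells, out of three days. If an endpoint requires both getting started and continuing to grow, a blocker that stays has two ways to prevent it, and one that is washed out has only the first.

Your foci need entry followed by spread, and this virus uses its fusion protein for both. Your collaborator's antibody may keep some infections from ever reaching countable size. I therefore suspect that your EC50 will be higher, which you could mistake for a poor antibody preparation. They might still agree if continued exposure merely shrinks foci that you both go on counting.

My grounds come from influenza, where an HA stalk antibody's potency against multicellular foci can rest mainly on its presence in the overlay. For one antibody, overlay alone is as good as continuous exposure, and washout is about ten times worse, probably because spread escapes inhibition. Neither that factor nor the shortcut can be assumed for your virus.

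Agree on a minimum focus size, then run three arms in triplicate: antibody throughout, in the overlay only, and washed out. Take the last to about 100 times your collaborator's EC50. If it shifts well above the continuous arm, keep full-strength antibody in your methylcellulose.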